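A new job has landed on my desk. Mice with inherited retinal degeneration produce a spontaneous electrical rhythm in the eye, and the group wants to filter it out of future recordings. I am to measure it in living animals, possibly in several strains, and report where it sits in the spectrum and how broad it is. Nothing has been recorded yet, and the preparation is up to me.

What could change the very numbers I am measuring? The rhythm comes from coupled bipolar and AII amacrine cells and depends on potassium conductances and inhibition, so the anaesthetic matters most. Urethane is tempting for long sessions, but it slows the rd1 peak to about 7-8 Hz and narrows it to roughly 1 Hz. Ketamine/xylazine gives 10-15 Hz and a width near 5 Hz, even with paralysis and ventilation. That frequency agrees with isolated retina, where NMDA blockade leaves the rhythm unchanged. Diazepam nearly abolishes it, and I distrust isoflurane and barbiturates because they also enhance GABA-A signalling.

Every strain will therefore get intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg), with 10% ketamine supplements starting before the hour is up. If I need paralysis, I will first work out the supplement schedule in unparalysed animals. Pancuronium (0.4 mg/kg intraperitoneally) comes only after surgical anaesthesia and ventilation are established. With reflexes hidden, I must watch heart rate continuously and supplement at any sign of arousal.

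Breathing adds artefacts at 1-3 Hz. Spontaneous breathing is fine for rd1, but rd10 and P23H oscillate near 5 Hz, so for them I will gradually slow ventilation to 60 breaths per minute on pure oxygen while monitoring gas exchange.

With the head fixed and whiskers taped back, I will record from the cornea in darkness at 0.1-500 Hz, sampling at 2 kHz. I will filter five-second epochs at 1-45 Hz, discard artefacts, average spectra per eye and fit log power as aperiodic background plus Gaussians. The Gaussian mean is the centre, and 2.355 standard deviations is the full width at half maximum. Each strain's filter gets the median centre and the median width, enlarged to span the spread of centres.

The peak must be absent in healthy controls and independent of breathing and heartbeat. The anaesthetic evidence rests on few mice, none awake, so I will recommend tunable filters.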